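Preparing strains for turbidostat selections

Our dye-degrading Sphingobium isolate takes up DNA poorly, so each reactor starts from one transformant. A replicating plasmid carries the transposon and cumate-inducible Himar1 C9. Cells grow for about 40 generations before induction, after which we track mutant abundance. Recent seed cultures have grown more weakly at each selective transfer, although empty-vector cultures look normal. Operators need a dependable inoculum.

1. Replace C9 with Himar1 E137K. Leaky transposition may be causing losses that compound, which a larger inoculum would not stop.
2. Add a riboswitch to the promoter control, because limiting translation lowers background further.
3. Passage under selection for at least 40 generations beside empty-vector, transposon-only and transposase-only controls, since this design is unproven in our isolate.
4. If only the complete construct declines, try Q131R-only or wild-type enzyme. Keep the most active stable version to preserve yield.
5. Induce more cells to offset the lower activity.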